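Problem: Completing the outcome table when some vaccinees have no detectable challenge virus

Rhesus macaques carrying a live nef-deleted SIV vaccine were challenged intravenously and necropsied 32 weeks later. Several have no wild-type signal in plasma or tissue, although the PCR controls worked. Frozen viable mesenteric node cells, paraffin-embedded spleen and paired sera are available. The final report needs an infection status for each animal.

**Possible causes:** Either the challenge never took hold, or it infected cells and was subsequently contained. Both can give negative PCRs, so repeating the PCR may not separate them.

**Remedy:** Search for wild-type Nef and for T cells that remember it. This works only if the vaccine cannot express the tested epitopes and has not repaired its deletion.

1. Complete the virology. Both strain-specific PCRs should cover serial plasma, tissue DNA and cell-associated RNA. Check paired sera for an anti-p27 rise, which supports overt infection but may be absent in controlled infection.
2. Pool Nef 15-mers with 11-residue overlaps, leaving out any fragment the vaccine retains. Incubate node cells with these at 5 µg/ml for roughly 14 hours, adding costimulation and a secretion inhibitor.
3. Measure CD3, CD4, CD8, IFN-γ, TNF-α and IL-2 by flow cytometry. For each cytokine combination, net response = stimulated % − medium-only %.
4. Set the threshold initially at 0.01%. Increase it when event counts are low or negative controls run higher. Use unchallenged vaccinees where possible, plus pre-challenge cells.
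5. Apply an antibody that recognises only wild-type Nef to spleen sections. Have a blinded reader compare uninfected, vaccine-only and challenge-only slides. Contained infection may look diffuse, with few foci. Never skip the T cells because a slide is blank, as memory can persist after antigen disappears.

**What to enter:** Confirmed challenge viraemia is "overt superinfection". Without viraemia, reproducible Nef responses, staining or trace challenge nucleic acid go in a separate row, "probable controlled or cleared infection", with more confidence when assays agree. Enter "no evidence of infection" only when all challenge-specific tests are valid and negative and antibodies were not boosted. Gaps or borderline readings make an otherwise negative animal "indeterminate".

**Limits:** Supporting data are sparse and error rates unknown, so inspect your vaccine-only controls for false positives. Traces do not show active replication, and their absence does not prove sterilising immunity.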